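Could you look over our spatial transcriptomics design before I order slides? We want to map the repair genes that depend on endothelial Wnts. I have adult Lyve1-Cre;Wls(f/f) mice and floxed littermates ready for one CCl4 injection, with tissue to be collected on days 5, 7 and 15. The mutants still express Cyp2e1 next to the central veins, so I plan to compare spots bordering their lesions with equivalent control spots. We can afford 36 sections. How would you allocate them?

Hold the order, because those mutants may have no lesion borders. Pre-existing endothelial Wls loss can prevent detectable damage from a single dose, even with Cyp2e1 present. Your gene list would then contrast injured with uninjured liver, on top of baseline zonation differences.

Move to Cdh5-CreERT2;Wls(f/f) with Cre-only controls. Give everyone in the injury arm CCl4 on day 0, then three daily doses of tamoxifen. Reserve sections for both genotypes given tamoxifen without CCl4, since deletion alone changes pericentral expression.

Before sequencing anything, establish that day 2 ALT/AST rises are alike, and check histology and perivenous F4/80 on days 3–5. Unequal injury would prevent you from attributing differences purely to repair. If injury matches, keep your three harvest days and compare each genotype's change from its own baseline.

Apply that injury check to any line you add, because other zonation mutants can have lessened or ordinary damage. Support for complete protection is modest, so a small pilot with an earlier bleed would show how your current colony behaves.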